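Criteria designed around clear examples exclude faint but real ones. Certain small immune cells from tumours carry proton currents so tiny that electrical leak distorts their standard signature. Acceptance rules made for large currents would probably reject many valid recordings from these cells.

Likewise, scoring mammary cells by whether they grow into visible structures misses those making small clones. Replating apparently empty wells reveals them. In both fields, additional evidence rescues what a single test would lose.

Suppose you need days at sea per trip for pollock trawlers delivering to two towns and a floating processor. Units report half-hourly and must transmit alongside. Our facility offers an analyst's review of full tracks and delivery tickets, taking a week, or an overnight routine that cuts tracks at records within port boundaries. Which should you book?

The routine recognises only well-recorded events, so poorly recorded ones drop out. A silent delivery resembles the empty-looking well, except that overlooking it also welds two trips together, overstating days per trip.

Book the review. Despite the requirement, something like one trip in eight can lack a port record at its beginning or end, which flagging alone cannot fix. Give each town and the processor its own distance, speed and gap thresholds. Have tracks split where a vessel fades inbound and resumes outbound with time enough to stop. Corroborate with tickets, and add travel time between the dock and the nearest recorded position at both ends.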